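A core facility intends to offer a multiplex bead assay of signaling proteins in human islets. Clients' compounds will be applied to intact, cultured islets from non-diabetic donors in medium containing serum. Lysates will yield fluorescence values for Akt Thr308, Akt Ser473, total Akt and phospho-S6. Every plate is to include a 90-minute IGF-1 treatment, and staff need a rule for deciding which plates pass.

A plate control must contain a real increase for the beads to detect. Islets kept this way can show almost no rise in phospho-Akt with IGF-1 alone, yet show one at both sites when the insulin sensitizer MSDC-0160 accompanies it. A rule based on IGF-1 could therefore discard sound plates. The explanation is unsettled and the outcome varies between laboratories, so the facility should test its own preparations.

Treat portions of each preparation with vehicle, IGF-1, MSDC-0160 or both for 90 minutes. Lyse by sonication with phosphatase and protease inhibitors. Divide each phospho-Akt signal by total Akt and compare it with the same donor's vehicle, across several donors. Select doses by the increase at both Akt sites. MSDC-0160 also lowers phospho-S6, but that fall does not show that Akt responded. Verify that LY294002 pretreatment removes the increase.

A reproducible response to IGF-1 alone justifies keeping it. No response to either treatment calls for checking the ligand and beads with responsive cells. Where only the combination succeeds, put it on every plate and pass plates on its rise over vehicle.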